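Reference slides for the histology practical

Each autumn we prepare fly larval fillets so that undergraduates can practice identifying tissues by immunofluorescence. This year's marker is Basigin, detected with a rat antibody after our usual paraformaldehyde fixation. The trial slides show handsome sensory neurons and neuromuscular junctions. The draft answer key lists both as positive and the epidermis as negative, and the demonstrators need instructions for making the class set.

That key would teach a false negative. Epidermis carries Basigin, but fixing first can hide it however well the nerves stain. Make the class set as follows.

1. Label fillets alive for 15 minutes at room temperature, starting with 1:100 primary in detergent-free saline. Binding before fixation is what makes the epidermis visible.
2. Change the PBS three times, for 3 minutes apiece, to clear free antibody.
3. Promptly stabilize the specimens in 4% paraformaldehyde for 18 minutes, rocking gently at room temperature.
4. Wash, permeabilize and block in Tween-20, trying 0.3% first. Avoid Triton X-100 because this antibody reportedly needs Tween, but never rely on that substitution alone.
5. Add anti-Coracle to identify cell borders, followed by secondaries, washes and mountant.
6. Display fixed-first and no-primary slides at equal settings, so students can distinguish missed protein from background.

Verify the key against a Basigin GFP trap, since live antibody can cluster its target. Explain that intracellular protein stays unlabeled and that the evidence is qualitative, covering this antibody only.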